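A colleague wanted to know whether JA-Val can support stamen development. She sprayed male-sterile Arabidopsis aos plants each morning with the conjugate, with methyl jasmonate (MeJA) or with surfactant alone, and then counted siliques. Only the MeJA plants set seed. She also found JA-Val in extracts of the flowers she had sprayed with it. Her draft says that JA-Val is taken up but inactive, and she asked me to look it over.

The draft should call this result inconclusive. JA-Ile, the established active hormone, gives almost no seed when sprayed on these plants, so the same reasoning would declare it inactive too. MeJA restores fertility reliably, while even free jasmonic acid does so poorly. Her control therefore shows only that the plants could be rescued.

The extracts do not close the gap. A ground flower includes surface residue, sepals and petals, and it cannot show what reached the anthers while they were responsive inside the closed bud.

I recommended a pilot with at least six plants each on 0.1% Tween-20, 440 µM MeJA and 500 µM JA-Ile, sprayed daily for two weeks, with the MeJA plants housed elsewhere. If JA-Ile fails as expected, she could try application inside buds, although that route is unproven. Only when JA-Ile rescues repeatedly should she retest JA-Val, delivered identically beside all three controls.

The evidence on spraying is limited, and poor penetration is an inference. The pilot will show whether her own formulation does better.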